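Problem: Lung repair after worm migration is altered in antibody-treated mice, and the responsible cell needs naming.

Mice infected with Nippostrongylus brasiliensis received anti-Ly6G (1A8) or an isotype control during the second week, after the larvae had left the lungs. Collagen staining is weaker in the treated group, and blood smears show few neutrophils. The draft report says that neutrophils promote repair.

Count lung eosinophils in both groups before naming neutrophils. In type 2-inflamed lungs, many eosinophils can express Ly6G and disappear with 1A8, which a neutrophil check will miss. Gate them as CD11b-positive, Siglec-F-positive, CD11c-low cells with high side scatter, leaving Ly6G out, and compare absolute numbers. If they fall, add an anti-CCR3 group with its own isotype, confirming that it spares neutrophils and removes eosinophils at least as thoroughly. Unchanged collagen in that group supports a neutrophil role. If collagen weakens there too, eosinophil loss could explain both results.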